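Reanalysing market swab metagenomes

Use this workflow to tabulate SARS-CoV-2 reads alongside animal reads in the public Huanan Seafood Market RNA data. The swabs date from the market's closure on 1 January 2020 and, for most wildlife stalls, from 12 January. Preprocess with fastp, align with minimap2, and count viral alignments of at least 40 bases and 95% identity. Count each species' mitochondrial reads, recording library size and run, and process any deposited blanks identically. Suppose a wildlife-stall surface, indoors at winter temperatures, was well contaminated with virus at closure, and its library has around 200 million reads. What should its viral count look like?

A well-contaminated surface sequenced this deeply should yield viral reads, although bacterial and animal RNA will dominate the library. Could eleven days of decay erase them? That would require nearly all the RNA to be lost or broken below about 40 bases. Infectivity can fade within days, but RNA fragments commonly persist for weeks on cold surfaces sheltered from sun and rain. As a rough illustration, even a tenfold loss from five viral reads per million leaves 100 reads in this library. The delay can lower counts relative to 1 January swabs, but the expectation holds: a small, detectable viral count, above that of clean blanks.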